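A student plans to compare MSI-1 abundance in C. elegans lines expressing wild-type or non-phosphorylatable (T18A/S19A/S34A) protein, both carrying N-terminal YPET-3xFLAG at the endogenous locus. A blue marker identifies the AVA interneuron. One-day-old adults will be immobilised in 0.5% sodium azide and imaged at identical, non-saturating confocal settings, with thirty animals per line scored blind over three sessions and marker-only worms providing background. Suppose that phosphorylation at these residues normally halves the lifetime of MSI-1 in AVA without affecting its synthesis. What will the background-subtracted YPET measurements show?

I start with synthesis, which is the same in both lines. Each MSI-1 molecule carries one YPET, and steady-state abundance is synthesis multiplied by mean lifetime. If the alanine substitutions simply remove the phosphorylation effect, the mutant lasts twice as long and accumulates to twice the level.

Could the tag make this a different protein from native MSI-1? It could, but to erase the difference it would have to block phosphorylation or its recognition, or impose a faster degradation route of its own. The sites are near the tagged end, but the first lies 18 residues in, and such regulatory tails are usually flexible. Both lines carry the same tag at the native locus, and nothing here suggests interference, so I would not change my prediction for it.

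Next I follow the YPET as it matures. Molecules destroyed before becoming fluorescent go uncounted, which penalises the shorter-lived wild type. With rough values of half an hour for maturation and five hours for wild-type lifetime, the ratio becomes about 2.1, which hardly matters. At destruction, the tag should normally be consumed with its partner. A very long lifetime could leave the mutant short of steady state, but that would require days, since AVA has existed since embryogenesis.

Finally, I follow the light out of the worm. Azide can acidify cells and dim yellow fluorescent proteins, but with similar time on the pad this scales both lines equally and cancels. The blue marker locates AVA, the marker-only worms remove autofluorescence, and unsaturated detection preserves proportionality.

I therefore expect background-subtracted YPET in AVA to be roughly twice as high in the T18A/S19A/S34A line as in the wild-type line, with overlap between individual animals but a clear difference in the means.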